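A hasty reader of a visual neuron's response to flickering bars might conclude that its inputs differ only in timing. They may also view patches of different size and shape, which can help the neuron distinguish directions of motion. Each bar excites many overlapping inputs, however, so these differences emerge only when inputs are mapped individually. A sum need not preserve the features of its parts.

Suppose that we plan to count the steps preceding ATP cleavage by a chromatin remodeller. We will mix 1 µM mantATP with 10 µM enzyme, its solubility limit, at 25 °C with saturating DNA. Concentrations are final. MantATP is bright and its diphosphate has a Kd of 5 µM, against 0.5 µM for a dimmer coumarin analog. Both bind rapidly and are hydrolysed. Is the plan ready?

This trace is also a sum, and can conceal its contributors. In place of neural inputs, we have a conformational change that may brighten the label and product release that dims it. If cleavage and release are fast, both signals develop at one rate. Unlike the inputs, they cannot be mapped separately, so one must be suppressed.

The fraction of product retained is about [E]/([E] + Kd), or two-thirds for mant. If substrate starts fully bound, and bound product has 1.5 times its fluorescence enhancement, the slow amplitude is (2/3 × 1.5) − 1 = 0. These brightness values are illustrative, but a real step could go uncounted.

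Use the coumarin analog instead, because its diphosphate Kd lies well below the enzyme concentration, giving 95% retention. Measure cleavage by quench-flow. If a slow rise shares that rate, establish their order with identically labelled ATPγS, verifying negligible hydrolysis during the trace. A persisting rise supports a change before cleavage.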